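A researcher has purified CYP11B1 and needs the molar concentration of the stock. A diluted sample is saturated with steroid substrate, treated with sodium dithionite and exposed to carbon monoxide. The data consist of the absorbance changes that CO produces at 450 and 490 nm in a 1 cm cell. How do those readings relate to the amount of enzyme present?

Only ferrous heme binds CO. If a fraction f of enzyme at concentration c (µM) forms the complex, ΔA450 − ΔA490 = 0.091fc. The usual calculation assumes f = 1, but dithionite reduces even substrate-saturated CYP11B1 incompletely, so it underestimates c.

To bring f to one, replace substrate with 5 mM Cymal-5, which is shown to achieve this only for wild type. Absolute spectra should show a 448 nm peak without 392 or 420 nm shoulders.

Alternatively, eliminate f by skipping reduction. For pure, substrate-saturated, fully high-spin ferric enzyme, c = A393/0.096. Multiply either result by the dilution.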